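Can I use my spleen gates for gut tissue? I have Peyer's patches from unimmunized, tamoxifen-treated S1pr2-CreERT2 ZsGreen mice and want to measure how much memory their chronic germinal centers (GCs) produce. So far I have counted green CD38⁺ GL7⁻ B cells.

Those gates also capture activated cells that became memory without entering GCs. After immunization these can be half the labeled memory, even with delayed tamoxifen, and they occur in patches too. Isotype gating drops real GC progeny, and bait can enrich contaminants. Add the Vav-tTA/tetO-H2B-mCherry division reporter, start six days of doxycycline three days before tamoxifen, then count green memory cells that have dimmed like GC cells as mostly GC-derived. Labs disagree and gut proportions may differ, so check that dim cells are more mutated than bright ones.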